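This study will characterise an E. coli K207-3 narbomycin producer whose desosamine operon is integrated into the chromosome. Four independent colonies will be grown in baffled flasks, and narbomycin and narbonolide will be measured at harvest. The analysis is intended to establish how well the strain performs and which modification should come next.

The primary endpoint will be summed molar narbomycin and narbonolide, separately calibrated, relative to a matched operon-free strain. Percent conversion will be secondary, because it can remain complete while output drops some 30-fold.

Negligible output in both strains will prompt synthase repair. Comparable, substantial totals will direct work to the synthase, or to glycosylation if narbonolide persists. A large deficit, regardless of conversion, will trigger inactivation of the host TDP-sugar genes rmlC, wecD, wecE, vioA and vioB, which improves titre over tenfold. We will retain the mutant if its absolute titre exceeds the parent's.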